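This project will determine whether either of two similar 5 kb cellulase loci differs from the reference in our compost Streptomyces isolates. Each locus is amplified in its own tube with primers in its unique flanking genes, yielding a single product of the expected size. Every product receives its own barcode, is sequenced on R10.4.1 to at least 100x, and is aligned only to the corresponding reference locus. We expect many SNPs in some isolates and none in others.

Each read in these data derives from one amplified locus, and its barcode records which. That origin determines how we will interpret an empty variant file.

In whole-genome sequencing, long repeats with dense variation can trade reads during alignment, producing mixed pileups that hide real SNPs at normal depth. Our loci are physically separated before sequencing, and each alignment has a single target. That exchange has no route by which to occur, so we will use standard amplicon analysis.

We will basecall in super-accuracy mode, demultiplex, trim primers, and retain reads near the expected product length. After alignment with minimap2, we will run Clair3 in haploid mode with the appropriate model and apply our usual quality filters. Positions with inadequate coverage will be marked as missing.

A fully covered locus with no variant calls will be reported as identical to the reference between the primers. Other loci will be reported with their variants, however closely spaced. No additional caller or assembly is planned for assigning variants to copies.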